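This entry is for judging tRNA counts in draft bacterial genomes assembled from unpaired reads and ordered against a finished relative. The reference count can be far too high a target. For E. coli K-12 with unpaired 454 reads of about 400 bases, assembled with Newbler and ordered with SynMap requiring five collinear genes per contig, expect to lose about half of the 86 annotated tRNA genes. The shortfall persists from 10-fold to about 50-fold coverage, so the count is a poor guide to sequencing depth.

Nearly all the missing genes belong at contig breaks, roughly two thirds in tandem tRNA clusters and a quarter in rRNA operons. The probable cause is that the reads cannot span these repeats. The step at which the genes disappear is uncertain. They may never enter the contigs, or they may survive as collapsed copies on short contigs that are discarded during ordering.

Before interpreting a low count, run one tRNA predictor with identical settings on the finished reference, all contigs including unplaced ones, and the ordered sequence. Align the draft to the reference and tally the genes by locus, which separates prediction differences, assembly losses and ordering losses. Search the raw reads for any missing gene before calling it deleted, paying particular attention to isolated genes away from contig breaks.

If the losses fall at repeat breaks, the first thing to try is to keep any unplaced contigs that carry tRNAs and lower the target for the ordered sequence. For K-12 with this pipeline, start from about 46 genes, give or take a few. Adjust that target using trusted assemblies processed identically, and state which sequences you scanned. A count near the target does not establish adequate coverage, so also compare contig numbers, which in this system level off by about 20-fold coverage and are roughly twice as high at 10-fold.

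With other species, assemblers or ordering rules, or with paired or longer reads, make the same inexpensive comparison and set the target from it instead of carrying over the one-half figure. The full reference count remains the right benchmark for a finished genome of a close relative. If you need every tRNA locus, try reads that span the repeats, and confirm recovery on one sample before committing to more.

By default, keep all contigs, check the missing tRNAs by locus, and do not order more of the same sequencing just to raise the count.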